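A verdict can look secure simply because the yardstick was never changed. A developmental model predicts a mammal's third molar from the first two, yet the same teeth can exceed the prediction in length and fall short in area, which also includes width.

Likewise, a force field, the set of rules driving a protein simulation, can beat its rival on one structural measure and lose on another. In both cases, repeating one measurement never exposes the disagreement.

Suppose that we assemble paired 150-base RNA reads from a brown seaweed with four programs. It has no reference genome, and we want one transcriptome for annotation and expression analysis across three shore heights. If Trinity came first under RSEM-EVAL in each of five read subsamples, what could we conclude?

All five wins rest on one definition of quality, so they cannot show what another would decide. The subsamples resemble remeasured teeth, and the score resembles the choice of area. In animals and plants, RSEM-EVAL tends to reward completeness and, despite its size penalty, tolerate duplication and misassembly. We might therefore be crowning a bloated assembly.

Choosing one score can largely choose the winner: TransRate, which favors correctness and low duplication but tolerates fragments, can nearly reverse the order. Labs report mixed results, and for seaweed this is only a suspicion, so run both on identical reads. Count proteins covered almost entirely by one contig, and duplicated BUSCOs (normally single-copy genes). Discard fragmented or incomplete candidates, then keep the least redundant of those similarly complete.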